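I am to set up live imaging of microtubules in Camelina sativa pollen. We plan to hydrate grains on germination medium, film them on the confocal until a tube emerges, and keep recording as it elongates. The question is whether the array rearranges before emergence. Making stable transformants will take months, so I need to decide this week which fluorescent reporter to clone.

My instinct is to tag a pollen-expressed tubulin, but that could leave me blind until the tube appears. In Arabidopsis grains in vitro, tagged tubulins give mostly weak or diffuse signal where antibodies show filaments, even under native promoters in their own mutants. LAT52-driven mCherry-EB1 fusions miss the microtubules in tubes as well. The MAP4 microtubule-binding domain (MBD) labels both stages in Col-0.

That makes MBD my starting point, although the ranking may change in Camelina. Arabidopsis EB1c tagged with GFP reportedly works in tobacco tubes, and labs get different results with these markers, so validation belongs in my schedule.

1. I will clone LAT52::mCherry-MBD, with the tag at the N-terminus, and recover two or three independent lines.
2. I will image each in grains hydrated for 10 to 30 minutes and tubes grown for 2 hours, adjusting if Camelina develops at another pace. Any reporter we can borrow goes alongside.
3. I won't discard lines on the look of dry pollen. In Arabidopsis, MBD starts diffuse and first appears faintly around the vegetative nucleus and sperm cells. A central cage forms before germination, and tubes then show long shank bundles and short subapical microtubules.
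4. At both stages I will apply 1.5 μM oryzalin for 15 minutes, with matched DMSO on a second sample. Filaments must vanish in the drug and survive the solvent.
5. I will take a passing line to homozygosity. Moderate fluorescence is enough in Arabidopsis, so I needn't hunt for the brightest plant.
6. I will compare its germination, tube growth rate and fertility with wild type, and its pattern with anti-β-tubulin staining.

This week's cloning will be LAT52::mCherry-MBD.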